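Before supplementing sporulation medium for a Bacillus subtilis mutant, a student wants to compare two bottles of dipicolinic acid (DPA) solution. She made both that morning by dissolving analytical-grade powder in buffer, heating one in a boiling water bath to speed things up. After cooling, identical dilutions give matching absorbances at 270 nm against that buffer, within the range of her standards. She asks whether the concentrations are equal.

Most people would read the concentrations straight from the standard curve, and that is correct here. Blanked absorbance equals slope × DPA concentration, plus absorbance from any other solutes. In spore extracts, that last term can be large enough to disguise missing DPA, which makes unheated controls and terbium measurements necessary. These bottles contain only pure DPA and buffer, so the term vanishes. Rearranging gives concentration = A270 × dilution factor / slope. Her matching readings mean matching concentrations, and she can use either bottle.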